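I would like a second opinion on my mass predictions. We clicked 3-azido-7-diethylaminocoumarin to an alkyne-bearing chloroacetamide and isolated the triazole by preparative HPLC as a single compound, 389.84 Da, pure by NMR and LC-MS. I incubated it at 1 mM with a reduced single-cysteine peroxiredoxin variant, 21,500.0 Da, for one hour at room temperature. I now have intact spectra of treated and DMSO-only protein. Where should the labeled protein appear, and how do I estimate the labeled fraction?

Your labeled protein should appear at 21,853.4 Da, following the ordinary chloroacetamide calculation.

Extra products are a concern when a reactive thiol meets millimolar aryl-type azide, as with an azidocoumarin precursor or a crude click mixture. That can give a sulfenamide at the azide mass minus nitrogen, together with a peak 32 Da below the parent. You added an isolated, pure triazole, so the azide was consumed before the protein ever met the compound. Those entries are unnecessary here.

1. Calculate the shift for thiol alkylation, which releases HCl: 389.84 − 36.46 = +353.38 Da.
2. Deconvolute both samples with the same routine settings, and use the DMSO sample to confirm the 21,500.0 Da parent.
3. Divide the labeled peak area by the sum of the labeled and unlabeled areas. Treat this as an estimate, since the two forms may ionize somewhat differently.
4. Check near 22,206.8 Da for a second addition, as you would with any millimolar electrophile, and include it among the labeled forms if present.

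Report the fraction with the probe concentration and incubation time.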